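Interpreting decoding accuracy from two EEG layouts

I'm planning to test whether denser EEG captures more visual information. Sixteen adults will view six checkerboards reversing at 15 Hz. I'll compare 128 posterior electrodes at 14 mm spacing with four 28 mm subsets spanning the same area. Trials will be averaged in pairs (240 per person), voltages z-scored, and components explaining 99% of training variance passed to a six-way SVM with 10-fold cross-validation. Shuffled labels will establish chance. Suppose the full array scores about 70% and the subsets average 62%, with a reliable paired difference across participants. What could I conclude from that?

Each EEG electrode records a spatially blurred mixture of brain sources plus noise. Closer electrodes are partly redundant, but they can still help by sampling finer voltage patterns and by letting a classifier separate signal from noise more effectively. Doubling the spacing leaves about 32 of your 128 electrodes over the same area. Because these subsets come from the same recordings, the participants, trials, coverage and recording conditions are all matched.

PCA will probably retain more components from the full array, so you might wonder whether it wins simply by having more features. That would be a concern if you scored the classifier on its training data. In cross-validation, however, extra components help only if they carry stimulus information or help cancel noise in unseen trials. Uninformative ones tend to leave accuracy unchanged or lower it, especially with only 216 training examples per fold. Both layouts follow the same 99% rule, fitted to training data, and any additional useful components are part of the benefit you are measuring. Forcing equal component counts could discard some of that benefit. Your shuffled labels should give about 16.7% for both layouts, whatever their dimensionality.

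You could therefore conclude that sampling the posterior scalp at 14 mm captures more decodable information about these checkerboards than sampling it at 28 mm. Both layouts perform far above chance, and the denser one adds about 8 percentage points, reducing errors from 38% to 30%, or by roughly a fifth. Averaging the four subsets means the result does not depend on one unlucky electrode selection, and the reliable paired difference supports a benefit across participants. Report the gain with its confidence interval as the advantage of denser recording for these stimuli and this decoder, including both finer sampling and better noise suppression.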